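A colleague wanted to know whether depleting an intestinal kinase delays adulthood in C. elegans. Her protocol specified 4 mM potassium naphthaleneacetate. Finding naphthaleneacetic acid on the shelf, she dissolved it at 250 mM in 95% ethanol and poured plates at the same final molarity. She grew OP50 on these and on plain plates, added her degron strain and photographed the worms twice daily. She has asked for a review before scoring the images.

The substitution changed the experiment, even though the active ion is the same. At 4 mM, NAA from ethanol, like natural auxin (IAA), can support less bacterial growth than the salt, K-NAA, from water. Any delay could therefore reflect feeding. Her treated plates also received 95% × 4/250 = 1.52% ethanol, while her controls received none.

She should seed plain, ethanol-only and auxin plates equally and compare the lawns. Including K-NAA with matched ethanol will help distinguish solvent from chemical form, which the sparse evidence has not done. If food differs, she can reduce the dose, use the salt or provide equal portions of concentrated bacteria.

Before repeating the full assay, she should time development on both K-NAA and IAA, with matching solvent controls and untagged animals. She should start at 1 mM and increase it only if the kinase is inadequately depleted. These auxins can yield different developmental outcomes, and neither is always the better choice, so normal timing on just one would not show that the kinase is dispensable.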